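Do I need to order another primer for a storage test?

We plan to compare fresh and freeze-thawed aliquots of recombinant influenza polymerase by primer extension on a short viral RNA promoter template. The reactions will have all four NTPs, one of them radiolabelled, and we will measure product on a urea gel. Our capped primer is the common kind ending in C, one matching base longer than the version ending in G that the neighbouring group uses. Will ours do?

Yours will do. The case in which one more matching base causes trouble involves Tilapia Lake Virus polymerase. There, an uncapped three-match primer gives no visible product once CTP is present, while its two-match partner works, although that rests on a single pair and on bands that weren't quantified. You have influenza polymerase, which holds its template one position further into the active site and uses both of the capped primers you describe equally well.

Set up the storage test in the normal way.

1. Divide one enzyme preparation into equal aliquots. Keep one on ice, and put the others through the numbers of freeze-thaw cycles that you care about.
2. Use a spare portion for a short time course, and choose an incubation time at which product is still rising steadily. At a plateau, a damaged aliquot can look as good as a fresh one.
3. Incubate equal amounts of each aliquot with the promoter RNA in your usual magnesium-containing buffer.
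4. Start the reactions from one master mix of capped primer, all four NTPs and label. Run each aliquot in triplicate.
5. Include a tube without enzyme and a tube without primer. The second shows which bands arise independently of your primer.
6. Stop every reaction after the same interval with formamide and EDTA. Heat the samples and run them on one denaturing gel with a size marker.
7. Expose within the imager's linear range, subtract background, and sum the primer-dependent product in each lane.
8. Divide each frozen aliquot's mean signal by the fresh aliquot's mean to get the fraction of activity retained.

A drop that clearly exceeds the scatter among replicates means that freezing and thawing costs you activity, and that you should limit the cycles accordingly. Keep your present primer and run the comparison.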